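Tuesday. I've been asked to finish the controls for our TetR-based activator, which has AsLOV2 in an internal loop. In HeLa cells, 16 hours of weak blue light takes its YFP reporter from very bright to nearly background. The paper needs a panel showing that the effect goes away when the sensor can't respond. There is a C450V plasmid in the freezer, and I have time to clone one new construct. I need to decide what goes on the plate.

I'll spend the cloning slot on Q513L, using full-length phototropin numbering. The freezer plasmid is tempting, but over 16 hours C450V could still give something like a twentyfold response, which would wreck the panel. Losing the cysteine stops the adduct, yet photoreduced flavin might still signal. That explanation is unproven, but disrupting the glutamine relay to Jα seems the better bet. C450A would hit the same step as C450V, and I532E/A536E can keep switching too, so neither deserves the slot.

My plate needs Q513L, the parent, the activator without AsLOV2 and untransfected cells, each wrapped and lit, at our real intensity and duration. I'll compute (dark − blank)/(light − blank), with untransfected cells as the blank. If I add C450V, I'll keep the parent's whole detection range for it.

What counts as passing? I need a ratio around one plus YFP comparable to the wrapped parent, or I may simply have killed the activator. Other groups haven't all seen the same behavior, so I won't label Q513L "locked" until this plate confirms it.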